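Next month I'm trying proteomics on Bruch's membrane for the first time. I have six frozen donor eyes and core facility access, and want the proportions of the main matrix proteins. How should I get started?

Start with a whole-sample digest and label-free analysis, practising on peripheral tissue from one eye. Dissection will be your biggest source of error, because leftover choroid contributes many of the same collagens.

1. Thaw each eye just enough to dissect, remove the anterior segment, vitreous and retina, and take 6 mm punches from matching locations. Keep macula and periphery separate, and record age, disease and postmortem interval.
2. Brush off the pigment epithelium in cold PBS and scrape away the choroid under a dissecting microscope. Section a spare piece to check purity, expecting some choriocapillaris to remain.
3. Rinse briefly in water and 1 M salt to reduce cellular and blood proteins. Keep the washes, and skip harsh decellularization, which can skew proportions.
4. Mince finely and sonicate in 50 µL of fresh 8 M urea in 100 mM ammonium bicarbonate. Reduce with 10 mM DTT and alkylate with 25 mM iodoacetamide.
5. Dilute to 2 M urea for four hours of Lys-C, then to 1 M for overnight trypsin, each at roughly 1:50. Keep the insoluble material in throughout, then spin and desalt on C18.
6. Ask the core for 60 to 90 minute runs of about 500 ng, in random order with a repeated pool. Search with hydroxyproline and hydroxylysine allowed, or you'll undercount collagen.

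Report each protein's share of total matrix iBAQ, which gives rough molar proportions. Expect collagens I, III, IV, VI and XVIII, laminins, nidogens, perlecan and often plenty of TIMP3 in older donors. Abundant hemoglobin or RPE65 suggests incomplete cleaning.

Aged Bruch's membrane is heavily crosslinked, so inspect the pilot pellet. If much remains, treat it with hydroxylamine and redigest, or try bacterial collagenase before step 4, keeping the supernatant in the digest. Collagen IV can still give a strong tryptic signal after collagenase, probably from its resistant NC1 domains, but collagens I and III may be undercounted, so compare with an untreated punch. Elastin responds poorly to trypsin and needs a separate elastase digest or desmosine assay. If you need true mass proportions, add heavy peptide standards and a hydroxyproline assay.

Before you start, check whether any eyes are pairs, since those count as one donor.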